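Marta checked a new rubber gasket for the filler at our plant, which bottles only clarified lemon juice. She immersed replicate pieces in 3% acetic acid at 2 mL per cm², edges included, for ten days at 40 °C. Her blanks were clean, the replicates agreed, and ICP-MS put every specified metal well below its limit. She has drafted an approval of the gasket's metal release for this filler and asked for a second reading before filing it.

**Review**

The thing to establish with an acid-only result on rubber is which foods the part will touch. When those include dairy products or alcoholic drinks, acetic acid can badly understate release, because some formulations give up much more lead or nickel to 50% ethanol. Such parts need testing in both liquids, with each element judged on its higher value.

This filler handles nothing except clarified lemon juice. That is an acidic, aqueous food, which is exactly what 3% acetic acid represents. An ethanol run would describe a service that the gasket will never see, so there is no reason to delay approval for one.

The rest of Marta's work is sound. Ten days at 40 °C suits a seal that stays wet for more than a day, and she counted the cut edges in the area. The blanks show no contamination, and no value is close enough to its limit to need repeating.

She should file the approval as drafted, recording that the gasket meets the metal limits for the lemon juice filler.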